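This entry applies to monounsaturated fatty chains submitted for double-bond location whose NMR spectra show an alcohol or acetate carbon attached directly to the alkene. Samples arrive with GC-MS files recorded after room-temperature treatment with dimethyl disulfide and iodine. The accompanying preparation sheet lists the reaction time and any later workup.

The usual search for a 94-unit gain can miss the main products, because allylic oxygen groups can be lost.

1. For acetates, subtract 12 from the starting mass, because substitution gives mainly two isomeric mono(methylthio) alkenes. Tris(methylthio) products stay minor even after four days.
2. For free alcohols, add 94, because normal bis(methylthio) addition dominates.
3. If that adduct underwent acid hydrolysis, seek the mono(methylthio) pair instead, because the adduct does not survive.
4. Report only a three-carbon region from such a pair, because sulfur can occupy either end.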